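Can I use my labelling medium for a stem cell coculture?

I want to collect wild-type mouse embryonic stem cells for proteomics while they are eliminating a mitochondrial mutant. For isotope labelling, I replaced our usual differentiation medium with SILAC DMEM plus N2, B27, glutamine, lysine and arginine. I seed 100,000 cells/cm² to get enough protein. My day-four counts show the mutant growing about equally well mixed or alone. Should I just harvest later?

Waiting is unlikely to help, because your recipe contains no added L-proline. Defective cells stay alive through an amino acid starvation response driven by ATF4. Wild-type neighbours seem to make them import more proline, which shuts that response down and kills them. Without proline outside the cells, you may be labelling a culture in which nobody competes.

First, bring proline to about 0.2 mM and renew a fixed volume daily. Resist adding more, since a further 0.5 mM causes apoptosis even in wild-type cells grown alone.

Second, drop to roughly 20,000 total cells/cm² and get your protein from extra dishes. Crowding also shelters the mutant, presumably because so many cells consume the available proline.

Published experience varies between labs, and support for the density effect is narrow, so test 10,000, 20,000 and 40,000 cells/cm² in your medium before spending isotopes. Include equally dense monocultures. On days three and four, calculate 1 − (mutant fold growth mixed / mutant fold growth alone). Scale up whichever density scores highest while leaving the monocultures healthy.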